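Dear colleague,

Does stabilising a sample secure everything inside it? Rice leaves that are briefly fixed and then made transparent can keep one fluorescent marker and lose another's signal, possibly because the fixative penetrates poorly. Cells that carried the marker are scored as negative.

Polyvinyl alcohol fibres cured with acid look sound after washing, yet the adhesion peptides blended into them leach away. The chemistry differs, but in both cases a preserving treatment leaves something unprotected against the next step.

That brings me to your project.

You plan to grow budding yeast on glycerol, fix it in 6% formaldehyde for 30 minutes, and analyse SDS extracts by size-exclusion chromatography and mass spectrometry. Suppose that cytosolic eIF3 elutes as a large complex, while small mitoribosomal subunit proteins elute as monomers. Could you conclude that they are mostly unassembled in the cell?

You too would be trusting one treatment to protect everything, when whatever it misses can be stripped away. Formaldehyde is your cure, SDS your wash, and eIF3 your reassuringly intact fibre. Assembly elsewhere could be underestimated.

So you couldn't. In human cells, this fixation preserves eIF3 but leaves the small mitoribosomal subunit, in the mitochondrial matrix, to fall apart in SDS, probably through insufficient crosslinking. In yeast that is only a suspicion. Follow a known matrix complex, and separate a native extract alongside. If your proteins travel together at assembled size only in that extract, use the native profiles to judge assembly.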